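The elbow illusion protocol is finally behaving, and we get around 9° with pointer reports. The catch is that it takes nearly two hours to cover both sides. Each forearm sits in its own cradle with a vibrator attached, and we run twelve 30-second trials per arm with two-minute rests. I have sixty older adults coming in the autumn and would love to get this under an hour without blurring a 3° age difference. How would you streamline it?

Alternate arms, so each rests while the other is tested. Starting a trial every 75 seconds preserves each arm's two-minute rest and fits all 24 trials into 30 minutes.

- Your trials and rests currently total only an hour, so trim the overhead too. Do questionnaires beforehand, fit both arms together, and aim for 20 minutes of setup and practice.
- If you need more time, reanalyse your data using the first eight trials per arm. If the mean and between-person SD barely change, dropping the rest saves ten minutes with little loss of power.
- Compare both schedules in a few older volunteers. If the illusion fades or baseline drifts with alternation, use 90-second spacing.

Avoid vibrating both arms at once. With the forearms parallel, input from the other biceps can reduce the illusion by 2 to 3°, about the size of your age difference.

Keep the 30-second vibration, since duration affects illusion size, and use one schedule for both age groups.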